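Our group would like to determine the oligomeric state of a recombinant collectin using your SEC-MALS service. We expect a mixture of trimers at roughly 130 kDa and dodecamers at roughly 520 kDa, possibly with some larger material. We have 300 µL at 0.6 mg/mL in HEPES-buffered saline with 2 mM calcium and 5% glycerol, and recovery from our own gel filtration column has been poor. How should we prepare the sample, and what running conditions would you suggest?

I'd use a Superose 6 Increase 10/300 column at 0.5 mL/min, which should separate trimers from dodecamers with room for larger material. Start with 20 mM HEPES, pH 7.4, 150 mM NaCl and 2 to 5 mM EDTA. Your poor recovery most likely reflects calcium-dependent binding to the carbohydrate matrix, and collectin oligomers generally survive without calcium.

For the sample:

- Add EDTA to 5 mM to the aliquot being run. The glycerol can stay, as it elutes late.
- Spin at 15,000 g for 10 minutes, checking concentration before and after. Avoid filtering, concentrating or freezing it.
- Allow 100 µL (60 µg) per injection, giving two comfortable runs. That should suffice for the main species, although minor peaks will be noisy.
- Send the sequence, expression host and some matching buffer. Collagen regions absorb weakly at 280 nm, so refractive index is the better concentration measure, with conjugate analysis if glycosylated.

If you can spare 50 µL, test recovery with EDTA on your own column first. Continued losses suggest nonspecific sticking, so try 300 to 500 mM NaCl. Loss during the spin points to aggregation instead.

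If you need the calcium-bound state, keep the calcium and use a silica column with roughly 500 Å pores. Mass photometry is a good column-free fallback needing only a few microlitres.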